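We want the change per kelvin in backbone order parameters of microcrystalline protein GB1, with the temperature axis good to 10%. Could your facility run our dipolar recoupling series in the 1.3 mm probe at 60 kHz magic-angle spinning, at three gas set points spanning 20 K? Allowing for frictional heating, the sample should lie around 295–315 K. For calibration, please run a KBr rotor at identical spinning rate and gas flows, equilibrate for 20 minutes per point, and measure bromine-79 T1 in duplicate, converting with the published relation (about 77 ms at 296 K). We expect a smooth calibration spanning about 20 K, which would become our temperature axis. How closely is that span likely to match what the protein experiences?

The first concern is that KBr and hydrated protein heat differently. Friction should be closely matched at identical spinning rate and gas flows. Radiofrequency heating will be greater in the protein, but with the same pulse sequence throughout it is mostly an offset, and only its variation over 20 K affects the span. Twenty minutes is ample equilibration for so small a rotor.

Precision also looks attainable. T1 changes by roughly 0.6% per kelvin, so a 2 K tolerance requires measurements somewhat better than 1%, which the strong bromine signal should allow.

That leaves the conversion, whose slope is what matters here. The usual relation is an empirical fit extending from cryogenic temperatures to about 296 K, so nearly all of your range is extrapolated. Of its 77 ms at 296 K, about 14.5 ms is a constant term, and its slope there is about −0.44 ms/K. However, quadrupolar relaxation by phonons, well above the Debye temperature, should give T1 approximately proportional to the inverse square of temperature, implying about −0.52 ms/K. A fit can reproduce values well while having the wrong slope at its edge.

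This discrepancy matters. A fall from about 77.6 to 69.7 ms reads as 20 K on the fitted relation, but only 16–17 K under inverse-square scaling. That estimate is not itself a calibration, but it suggests the span could be overstated by about 20%, with your order-parameter slopes correspondingly too small. Laboratories report mixed results on whether T1 actually overstates spans. Smooth curves and agreeing duplicates would not reveal this.

I would therefore not rely on the T1 span to 10%. Run the series, but take the temperature differences from the bromine-79 chemical shift in the same KBr sessions, which is nearly linear at about −0.025 ppm/K. As the total change is only 0.5 ppm, return to the first set point at the end to correct for field drift.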